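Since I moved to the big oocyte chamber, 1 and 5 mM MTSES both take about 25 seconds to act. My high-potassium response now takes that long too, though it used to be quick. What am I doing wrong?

You're almost certainly measuring how long the big chamber takes to exchange. Potassium acts essentially as soon as it reaches the membrane, so its slow response points to solution delivery. MTSES should act five times faster at 5 mM than at 1 mM, but both are waiting on the bath.

The simplest fix is to go back to the small chamber. If you need the big one, lower the fluid level and fill the spare space with a silicone insert, leaving a narrow channel. The exchange time constant is roughly volume divided by flow, and 95% exchange takes three of those. At 6 mL/min, that means about 30 seconds for 1 mL but only three for 100 µL. Alternatively, put a roughly 1 mm bore inlet 1 to 2 mm from the oocyte and run 2 to 5 mL/min, so the cell sits directly in the stream.

The shape of the potassium response will tell you what to change. A prompt start with a slow rise means too much volume or too little flow, so measure the flow by collecting it for a minute. A long delay followed by a quick rise means dead space, so move the manifold closer and prime the lines. If the timing depends on where the oocyte sits, the stream is bypassing it, which a little food dye will show.

If you can't speed things up enough, slow the chemistry. Start with 20 to 50 µM MTSES and adjust until modification takes at least five to ten times as long as the potassium response. Dilute it just before each cell because it hydrolyses, and check that doubling the concentration halves the time constant.

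The recordings you already have can still give the final extent of modification, but only a lower limit on its rate. From now on, a quick potassium switch at the start of each day will tell you the fastest reaction you can trust.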